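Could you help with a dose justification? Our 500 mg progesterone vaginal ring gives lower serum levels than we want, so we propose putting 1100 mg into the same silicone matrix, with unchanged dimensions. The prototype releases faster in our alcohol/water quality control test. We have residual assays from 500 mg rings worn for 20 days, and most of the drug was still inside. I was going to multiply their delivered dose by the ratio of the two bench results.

That calculation could promise an increase that patients never receive. Alcohol/water maintains sink conditions, but vaginal fluid is so scant that progesterone may saturate it despite ongoing uptake, capping delivery. I would proceed as follows.

1. Run both strengths in aqueous medium. If the curves overlap and your worn rings lost far less than the sink test suggests, provisionally predict no gain.
2. Assay 1100 mg rings after 20 days of wear. This is the deciding measurement, because vessels can saturate on their own and evidence for saturation in women is indirect.
3. Fit both sink curves as P(t) = P0 + A(1 − exp(−αt)) + B(1 − exp(−βt)), with burst P0 and pools A and B totalling the loading. Keeping those amounts, divide both rates by (1 + γ). Tune γ separately for each strength to match initial minus residual drug.
4. Before interpolating γ for dosing decisions, test it on an intermediate worn strength.

If both rings lose the same mass, extra loading will not solve your problem. Keep the alcohol/water test for batch control.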